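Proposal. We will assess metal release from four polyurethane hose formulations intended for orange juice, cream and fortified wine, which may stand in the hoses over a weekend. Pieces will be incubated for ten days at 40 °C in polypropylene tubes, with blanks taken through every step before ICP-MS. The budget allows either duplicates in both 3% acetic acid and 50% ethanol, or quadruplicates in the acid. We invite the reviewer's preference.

Review. Most readers will ask about stray lead from labware, but your full procedural blanks would expose that.

My concern is that the second design lets a single challenge speak for products of quite different chemistry. This works only if the order of severity stays the same for every material and every substance measured. Where extraction depends on how each substance is held, that order can reverse.

Here the challenge is acid, and the products it may fail to cover are cream and wine. Any resulting error would be on the unsafe side. Polyurethane can release well under 1 μg/L of lead into acid, yet exceed a 10 μg/L limit in 50% ethanol. Extraction of metal-bearing organic additives is one possible explanation. The evidence covers too few formulations to say whether yours will do this, but quadruplicates could give you great confidence in a false pass.

Adopt the first design, since acetic acid is not consistently the most severe simulant for elastomers. It still belongs in the test, because it usually releases more zinc and aluminium, and sometimes more lead. Expose separate pieces of all four formulations to each liquid at 2 mL per cm², and derive quantification limits from each liquid's own blanks. Repeat anything borderline, and base the decision for each element on whichever liquid releases more.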